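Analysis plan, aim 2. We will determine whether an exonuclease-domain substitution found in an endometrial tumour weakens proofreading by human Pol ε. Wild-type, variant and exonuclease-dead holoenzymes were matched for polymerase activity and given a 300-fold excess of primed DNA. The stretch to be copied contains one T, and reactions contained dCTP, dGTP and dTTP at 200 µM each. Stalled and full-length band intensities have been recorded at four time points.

We will calculate percent bypass as 100 × full-length / (full-length + stalled) and average the time points if they are steady. This comparison could conceal a defect at template C, which wild-type Pol ε passes about as readily as exonuclease-dead enzyme, mainly by inserting A. Our site is T, with high dNTPs and excess DNA, so the standard analysis applies. Bypass above wild type and near the exonuclease-dead value will be considered consistent with impaired proofreading. Because findings differ among laboratories, we will first verify that our two controls separate.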